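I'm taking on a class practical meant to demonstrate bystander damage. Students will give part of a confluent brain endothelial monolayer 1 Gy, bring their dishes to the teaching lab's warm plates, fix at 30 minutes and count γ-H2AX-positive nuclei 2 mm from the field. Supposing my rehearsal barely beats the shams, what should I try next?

The routine has people handling liquid-covered cells while a message is crossing the sheet. If each cell has to receive enough secreted material to send out its own, a few tilts could scatter what it is waiting for.

That is the probable reason why carrying these cultures can suppress distant damage, though the evidence is slight. A feeble rehearsal might make me abandon a workable demonstration. More radiation is an unpromising rescue, as the response in these cells is similar at 1 and 20 Gy.

My next attempt will therefore remove the journey. I'll keep some dishes warm in the irradiator, neither shifted nor fed, and fix them there at 30 minutes. Others will travel as before, with shams for both groups. If handling is responsible, the still dishes should show a greater excess, and students will then collect their cultures only after fixation.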